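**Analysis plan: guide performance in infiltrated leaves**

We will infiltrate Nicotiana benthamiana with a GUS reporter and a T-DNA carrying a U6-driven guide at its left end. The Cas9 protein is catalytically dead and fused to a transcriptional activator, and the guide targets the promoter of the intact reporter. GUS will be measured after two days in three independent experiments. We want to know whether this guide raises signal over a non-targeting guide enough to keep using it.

The usual first choice is to divide GUS activity with the targeting guide by activity with the non-targeting guide, and we will do exactly that. We will average plants within each experiment, calculate one log ratio per experiment, and report the back-transformed mean with its 95% confidence interval.

A single U6 position is inadequate when the promoter is placed on a donor to improve Cas9 knock-in. In infiltrated N. benthamiana leaves, U6 at a donor's right end raises knock-in signal about fourfold, while the left end gives no detectable gain. Here, however, Cas9 is catalytically dead and the reporter is already intact. Signal comes from transcriptional activation, with no break to repair and no donor to insert. Whether the knock-in benefit comes from opening the donor duplex or from protecting a homology arm, it has nothing to act on in this assay. U6 only supplies the guide.

We will use the constructs as designed. We will keep the guide if the interval lies above a ratio of one, and otherwise move to the next guide.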